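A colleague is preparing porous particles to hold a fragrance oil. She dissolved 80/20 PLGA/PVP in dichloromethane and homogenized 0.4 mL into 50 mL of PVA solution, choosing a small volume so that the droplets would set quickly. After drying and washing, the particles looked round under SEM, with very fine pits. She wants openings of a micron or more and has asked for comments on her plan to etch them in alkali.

Remake the particles with 1 mL of polymer solution, because etching is unlikely to rescue these. Her oil-to-water ratio is 0.8% v/v, under the estimated 1–1.5% at which dichloromethane saturates the bath, and fine pits are expected there. Micron-sized openings need somewhat more than saturation, about 2–2.5%. She should measure the increase carefully, since by 3% the pores dwindle again or disappear. These boundaries rest on little evidence and may shift with her conditions, so she should compare 0.75, 1, 1.25 and 1.5 mL per bath by SEM before altering anything else.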